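Seeing a dim cell, you might conclude that its protein needs more fluorescent tags. But with certain split tags, which light up when a partner fragment binds, four copies in a row hardly outshine one. The copies probably stick to each other, leaving little for the partner to bind.

You could misread a binding assay in the same way. Soap-like compounds push a dye off bacterial lipids and make it glow, yet at high doses the glow can fade, probably because mixed clusters capture the dye. In both cases, what looks like a shortage comes with an abundance of something sticky.

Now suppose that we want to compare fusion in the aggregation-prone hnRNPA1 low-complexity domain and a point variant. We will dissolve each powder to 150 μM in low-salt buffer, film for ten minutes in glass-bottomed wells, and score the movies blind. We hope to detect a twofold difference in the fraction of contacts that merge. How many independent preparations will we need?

Before calculating, notice that we have picked one high loading of a self-associating material, and may be beyond its best response. Concentration stands in for tag number or dose, and merging for light. If both proteins stall, both score near zero, and no amount of replication will reveal a difference that exists lower down.

We don't know that hnRNPA1 does this, and the examples establish no common mechanism. But the corresponding domain of TDP-43 fuses within a narrow, modest range. Above it, droplets get smaller and stop merging, and even turbidity eventually falls, so a nearly clear well needn't be near saturation.

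Begin, then, with a pilot for each protein, doubling upward from the lowest concentration that gives droplets, at equal pH and age. Dilute any stalled sample and watch several minutes for growth. Choose a shared concentration with sizeable droplets and measurable fusion, or compare whole series if the windows differ, and calculate your replicates from the variation between preparations there.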